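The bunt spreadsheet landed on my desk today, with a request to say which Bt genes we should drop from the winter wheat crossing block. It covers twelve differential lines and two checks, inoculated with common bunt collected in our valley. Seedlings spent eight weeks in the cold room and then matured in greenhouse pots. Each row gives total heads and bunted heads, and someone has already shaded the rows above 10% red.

Those red rows are only suspects. The 10% rule is a field criterion, and these plants had prolonged steady cold and an indoor life. That treatment can make several genes look defeated that would work outside, possibly most of those shaded. Our checks would hardly show it, since both extremes barely move.

I need autumn plots before I drop anything. I'll use the same spores at 0.75 g per 100 g of seed and sow every line into 5–10 °C soil, with two randomized blocks and about 140 plants per plot, for two seasons. My score is the percentage of heads with any bunt, and I want the susceptible check at 50% or more before believing a pass.

A gene goes only if it repeatedly tops 10% there. Close calls go back outside. Genes that fail just in pots stay, flagged and paired with other effective genes.

The evidence on which genes shift is slim, so I'll compare our two sets of verdicts line by line. Today I'm relabelling the red rows "unconfirmed."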